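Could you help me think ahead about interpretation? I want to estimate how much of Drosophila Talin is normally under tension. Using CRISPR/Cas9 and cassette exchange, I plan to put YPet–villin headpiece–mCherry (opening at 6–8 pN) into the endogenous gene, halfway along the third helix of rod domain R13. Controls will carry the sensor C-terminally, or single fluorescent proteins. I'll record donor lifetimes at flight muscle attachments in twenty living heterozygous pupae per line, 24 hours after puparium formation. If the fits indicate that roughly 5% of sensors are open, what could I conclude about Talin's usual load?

An open fraction describes normal Talin only if the tagged molecule still transmits force normally. Two fluorescent proteins are not necessarily a problem, since a flexible linker, such as that between head and rod, can accommodate a large insert. The proposed site, however, is in the middle of a helix within a folded five-helix bundle. Adding roughly 500 residues there will almost certainly break the helix and disrupt the bundle.

That matters particularly for R13, which, together with the adjacent dimerisation helix, forms Talin's C-terminal actin-binding site. A sensor is stretched only when it lies between two anchors. The head can still bind integrin, and the central actin-binding site and vinculin can still load the earlier rod, but those forces bypass R13. The insertion therefore damages the very anchor needed to pull on the sensor. This could remove nearly all the signal, whatever load normal Talin carries.

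The planned controls would not expose the failure. C-terminal fusions leave R13 folded, while a single fluorescent protein at the internal site shares the defect. Heterozygotes may look healthy because the untagged allele supports the attachment, and the damaged protein can still localise through its head. In addition, an apparent 5% opening amounts to only about one or two percentage points of FRET efficiency, which altered fluorophore geometry in a misfolded domain could plausibly produce.

The result would therefore say little about Talin's usual load. Its likeliest explanation is a largely unloaded sensor in an actin-binding mutant. The sensor should be moved to the flexible head–rod linker, and function checked through viability, attachment morphology and flight in homozygotes or over a null allele. An open fraction from that line would estimate the share of Talin bearing more than about 6–8 pN across the linker, leaving more lightly loaded molecules uncounted.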